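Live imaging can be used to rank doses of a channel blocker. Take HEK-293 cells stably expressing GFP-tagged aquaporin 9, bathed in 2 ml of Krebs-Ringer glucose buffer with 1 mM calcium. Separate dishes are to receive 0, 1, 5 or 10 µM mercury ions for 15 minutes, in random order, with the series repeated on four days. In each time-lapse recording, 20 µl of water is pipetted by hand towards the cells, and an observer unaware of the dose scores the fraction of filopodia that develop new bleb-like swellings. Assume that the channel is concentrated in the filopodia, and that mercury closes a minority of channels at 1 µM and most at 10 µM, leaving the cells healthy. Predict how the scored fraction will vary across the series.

Adding 20 µl of water to 2 ml lowers the final osmolarity by only about 1%, which might seem too little to cause swelling. However, the water is directed at the cells, so they briefly meet a much more dilute plume before it mixes. Filopodia have a high surface-to-volume ratio and concentrated aquaporin 9, favouring rapid local water entry. Because the stimulus is transient, the rate of entry matters, and closing channels should reduce the number that swell before it dissipates.

The pipetted stream could also deform filopodia mechanically. Gentle delivery of this volume is more likely to bend or displace them than to produce rounded swellings, and it would have to cause most of the scored events to conceal the inhibition. Variation in hand delivery should add scatter without tracking the randomised dose. A matching pulse of buffer would measure this background.

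The scored fraction should therefore fall as mercury rises: highest with none, modestly lower at 1 µM, lower again at 5 µM and lowest at 10 µM. Neighbouring doses may overlap, and the decline need not be proportional to the number of channels closed. Some swelling may persist at 10 µM because water still crosses the remaining open channels and the lipid bilayer.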